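Dear colleague,

Immunologists stain cells to learn how much of a protein fragment their surface carriers display. Dividing by the total amount of carrier seems sensible. Yet rapidly degrading an abundant protein can raise that total too, probably because carriers are short of fragments to bind, and the division then understates the increase.

Spray researchers divide a droplet's spread on a leaf by its diameter in flight. Pipetted droplets rich in surfactant can hold bubbles, which add diameter without liquid, so a better spreader can score worse. In both cases the experiment has altered its own yardstick. Now consider your plan.

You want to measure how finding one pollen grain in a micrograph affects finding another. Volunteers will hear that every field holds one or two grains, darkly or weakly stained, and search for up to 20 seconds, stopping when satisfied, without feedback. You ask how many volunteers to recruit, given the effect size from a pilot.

Your yardstick, like the carrier total and the droplet diameter, is free to move. It is accuracy on single grains, and your briefing may push it up. In simpler search displays, people promised a target persist until they find one, which improves single-target scores but not the rate of finding both. Since you subtract from this baseline instead of dividing by it, its rise would enlarge your effect. I suspect that your pilot would persuade you to recruit too few people to detect the smaller cost that remains without the promise.

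So settle the wording before the numbers. Say "zero, one or two grains", include blank fields, and let people finish without marking anything. In the pilot, compare search times for hits and misses on lone weak grains. They should be similar, and if misses mostly run to the limit, revisit the briefing and interface. Then multiply each person's two single-grain hit rates, subtract their rate of finding both, and base your sample size on those values.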